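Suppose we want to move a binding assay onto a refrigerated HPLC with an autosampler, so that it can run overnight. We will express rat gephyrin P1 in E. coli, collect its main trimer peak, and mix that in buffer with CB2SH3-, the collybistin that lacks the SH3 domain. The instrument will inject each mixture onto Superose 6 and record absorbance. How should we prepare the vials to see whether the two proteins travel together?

Start one step earlier, at the gephyrin purification. Without lipid, those tidy trimers give no collybistin complex that this column can detect, whichever instrument drives it. The species that does assemble elutes earlier, at an apparent 1.2 MDa, where you might dismiss it as aggregate. Save these higher oligomers separately.

Mix 1.5 nmol of them with 1.5 nmol of collybistin in 90 µL, allow 30 minutes on ice, and run at 4°C. For more complex, include 1.5 nmol of Folch fraction I brain lipids in dodecyl maltoside (DDM) micelles, with 0.01% DDM in the running buffer. That lipid lets trimers assemble too. Inject each protein alone with matching additions, and check the void fractions for both proteins on a gel.

Why should the pools differ? Nobody knows for certain. Assembly does require gephyrin's E-domain to dimerize, but that may or may not account for the difference. Larger oligomers could simply offer collybistin more binding sites.

Either way, load your vials with higher oligomers plus Folch, which gives the most complex.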